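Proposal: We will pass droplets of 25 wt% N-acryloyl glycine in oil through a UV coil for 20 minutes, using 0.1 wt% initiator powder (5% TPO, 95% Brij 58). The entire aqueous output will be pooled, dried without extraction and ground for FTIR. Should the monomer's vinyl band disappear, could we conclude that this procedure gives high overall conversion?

Review: The generous dose caught my attention, since forcing a formation step can spoil its product through side effects. Such damage misleads, however, only when the conclusion depends on the property damaged.

With this powder, that property is size. At 0.1 wt%, particles come out small and uneven, probably because the surfactant carrier encourages jetting. Anyone needing uniform beads should start at 0.001 wt%, which cures this concentrated monomer in the same 20 minutes.

But these beads will be ground together, and the claim concerns only how much monomer the stated procedure consumes. Droplets of every size enter the sample, and no unreacted monomer is washed away. They may well be uneven, but loss of the vinyl band would still establish high overall conversion. Proceed at 0.1 wt% as written.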